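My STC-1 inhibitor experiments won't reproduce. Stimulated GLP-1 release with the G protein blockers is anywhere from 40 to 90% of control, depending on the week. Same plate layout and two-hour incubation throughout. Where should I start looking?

My first suspect is the state of the cells, followed by inhibitor handling. STC-1 cultures are heterogeneous, and their response drifts with passage and density.

Start by plotting raw basal and stimulated GLP-1 for each week against passage, confluence and inhibitor stock age. Percent of control can mislead: complete blockade of a 2.5-fold response leaves 40% of control, whereas complete blockade of a 1.3-fold response leaves 77%. Recalculate inhibition on the increment above basal and see how much variation remains.

- If the uninhibited response varies, standardize the cells. Thaw an early vial, stay within about five passages, seed by count and assay at roughly 80% confluence. Keep the serum lot and time since feeding constant.
- If the response is steady but inhibition varies, replace the stocks and fix the pretreatment time. Typical conditions are 1 µM YM-254890 for 30 minutes, from single-use aliquots, or 100 ng/mL pertussis toxin for 18 hours. Match DMSO throughout, ideally at 0.1%.
- If basal release or replicate scatter jumps, look at handling. Wash gently with warm buffer, include a DPP-4 inhibitor when measuring active GLP-1, and spin supernatants cold before freezing, since detached cells carry stored peptide.

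To separate these quickly, test current and early-passage cells with old and fresh inhibitor on one day. Include basal, stimulus, inhibitor alone and stimulus plus inhibitor in triplicate, and read everything on one ELISA plate. Spread treatments across the culture plate, because a fixed layout can tie one group to edge effects or late pipetting. Add 10 µM each of forskolin and IBMX as a check on secretory capacity, and save lysates to express release as a percentage of content.

If it still wanders, run an inhibitor concentration series against a stimulus near its EC80. You may be on the steep part of the curve, where small changes matter. Choose a concentration on the plateau, and set a minimum response, such as twofold, for accepting future runs.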